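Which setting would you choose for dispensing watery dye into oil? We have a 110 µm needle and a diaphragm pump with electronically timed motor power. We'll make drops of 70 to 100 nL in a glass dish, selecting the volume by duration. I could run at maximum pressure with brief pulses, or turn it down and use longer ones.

A drive that must build past a threshold can be erratic when weak, but the trouble arises when pulses end too near the crossing. That is probably why these injectors need maximum pressure and 10 ms or less to reach about 25 nL, while lower pressure is stable only down to 45–50 nL.

Your smallest drop is 70 nL, comfortably above that floor, so the penalty doesn't affect you. Turn the pressure down and use longer pulses, which gives more forgiving timing and better linearity. Do the ordinary calibration by photographing replicate drops across your range, calculating V = πd³/6, and fitting volume against duration with an intercept.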